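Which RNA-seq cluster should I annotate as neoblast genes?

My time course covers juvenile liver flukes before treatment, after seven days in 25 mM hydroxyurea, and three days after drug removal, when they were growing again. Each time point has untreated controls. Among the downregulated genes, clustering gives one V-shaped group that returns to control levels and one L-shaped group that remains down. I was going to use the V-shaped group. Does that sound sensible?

Best answer: Start with the L-shaped group. That exposure can leave proliferating cells scarce three days after washout even though growth resumes, so neoblast transcripts should still be depleted. Your V may mostly capture growth and relief from stress. Calculate fold changes against age-matched controls, find nanos and argonaute, and keep genes that follow them. This expectation rests on limited cell-count evidence, so check it with a final 24-hour EdU pulse in identically treated worms. Filter on rebound only if labelling returns at your dose.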